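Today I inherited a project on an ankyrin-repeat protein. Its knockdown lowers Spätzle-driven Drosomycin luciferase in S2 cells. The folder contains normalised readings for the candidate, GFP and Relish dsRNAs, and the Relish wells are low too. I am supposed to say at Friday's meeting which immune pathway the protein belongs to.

Calling it an Imd component because it matches Relish would be unjustified. Spätzle needs both Dorsal and Relish to drive this reporter, while the upstream Imd proteins tested are dispensable. Relish therefore cannot be my negative control. I will silence MyD88 and Imd separately, checking the Imd dsRNA against Attacin A induced by heat-killed E. coli. If only MyD88 loss blocks the Spätzle response, my protein remains a Toll candidate. Not every lab sees this Relish dependence, so I will repeat Relish alongside Dorsal in our cells.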